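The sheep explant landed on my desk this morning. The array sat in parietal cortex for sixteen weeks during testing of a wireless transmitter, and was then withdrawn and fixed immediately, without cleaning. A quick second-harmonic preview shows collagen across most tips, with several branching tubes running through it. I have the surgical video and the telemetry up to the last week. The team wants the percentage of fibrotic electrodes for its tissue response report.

Counting bright tips would be quick, but normal pia gives this signal as well as scar does. If it tore away during withdrawal, I could label most of the array fibrotic by mistake. Removing the tubes from the image would leave the collagenous membrane and discard my best clue, since they are probably vessels.

First, I will take two frames from the video, one of the cortex before insertion and one showing the array's position and orientation. I will also tile the whole uncleaned device, using side views to locate tissue at the base, shanks, and tips.

The decisive step comes next. I will trace the vessels as seen facing the tips, draw the electrode grid on the earlier frame, and overlay the tracing. It must be mirrored, because the surgeon looked from the opposite side. Vessels following the same paths were there before implantation, which indicates native pia. Support for this method is thin and visual, so I will verify that shifted and rotated versions fit worse. Without usable vessels or a clear frame, I can only report collagen-rich adherent tissue of undetermined origin and position in life.

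Pia over a tip could also mean that the tip never went through. I will therefore open the telemetry for the matched electrodes. Large spikes support entry into cortex, with the membrane displaced on removal. The last sessions matter, because meningeal growth can slowly raise an array. If the signals are poor, the question stays open.

Scar could be present as well, so I will add a nuclear stain. Highly cellular collagen extending from the base down the shanks, without clear vessels, would suggest new growth without proving it.

Finally, I will list each electrode's adherent tissue as pial, probably fibrotic, or unresolved. Pia will not count towards the fibrosis percentage, which I will calculate with and without the unresolved electrodes.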